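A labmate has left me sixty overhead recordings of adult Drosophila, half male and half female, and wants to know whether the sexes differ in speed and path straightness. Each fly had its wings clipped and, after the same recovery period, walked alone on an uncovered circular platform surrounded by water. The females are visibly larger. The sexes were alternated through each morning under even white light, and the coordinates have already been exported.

I will calculate one mean speed and one straightness score per fly, then compare the sexes directly. Straightness will be net displacement divided by distance walked, averaged over walking segments of a fixed duration.

The size difference did make me think about headroom. In shallow covered chambers, a ceiling can alter walking without preventing it, and females respond more strongly, probably because they are bigger. Part of an apparent sex difference can then come from the lid. These platforms were uncovered, however, so neither sex had a ceiling to contend with. There is no height to adjust or pilot. With one fly per recording, there are no identities to untangle either.

I will check the distance calibration, remove obvious tracking jumps and apply the same definition of walking throughout. Then I will plot the individual values and estimate each sex difference with a confidence interval, including recording day in the model. I can report the outcome as a comparison of wing-clipped males and females on an open platform.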